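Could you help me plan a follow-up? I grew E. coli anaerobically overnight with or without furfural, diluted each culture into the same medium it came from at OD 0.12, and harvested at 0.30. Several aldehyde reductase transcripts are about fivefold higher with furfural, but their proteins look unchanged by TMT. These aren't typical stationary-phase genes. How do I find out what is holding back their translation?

Measure those reductases in both overnight cultures, separately, before studying translation. Your control may have arrived already loaded with them.

Untreated fermenting cells accumulate acetaldehyde and can induce aldehyde detoxification, while treated cells may clear the furfural and relax. The difference can therefore reverse overnight, despite matched media and outside the general stress response. After inoculation, mRNA resets in minutes, but stable protein must be diluted by growth.

1. Calculate the inherited biomass fraction: f = 0.12/0.30 = 0.4.
2. Express the treated and control inoculum protein levels, T and C, relative to steadily growing controls.
3. Predict the protein ratio as [fT + (1 − f)r]/[fC + (1 − f)], assuming a constant mRNA ratio r. With r = 5, hypothetical levels of T = 2 and C = 8 give exactly 1.
4. Repeat with precultures kept exponential for about eight doublings. Protein ratios should approach mRNA ratios if carryover is responsible.

The case for carryover is circumstantial until you check. Pursue translation if the inocula cannot explain the gap or it survives dilution.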